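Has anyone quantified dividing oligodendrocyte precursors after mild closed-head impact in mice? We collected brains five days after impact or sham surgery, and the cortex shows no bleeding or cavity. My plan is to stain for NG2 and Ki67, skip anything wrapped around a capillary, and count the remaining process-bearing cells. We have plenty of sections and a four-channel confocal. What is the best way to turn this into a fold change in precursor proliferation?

Use one of those channels for Iba1. Microglia can be NG2-positive while dividing, and they can stay branched, so neither your shape criterion nor an intact cortex excludes them. Mild insults can provoke a lot of microglial division: a week after 10 Gy irradiation in young adult rats, the rise is around eightfold. That figure may not transfer to mouse impacts, so measure the overlap yourself.

Co-stain NG2, Ki67 and Iba1 in injured mice and age-matched shams. Take optical sections about 0.5 µm apart, and check that each label encloses the nucleus you are scoring. Anything Iba1+ goes into a microglia/macrophage tally. Only nonvascular NG2+/Iba1− cells qualify as presumptive precursors, and an NG2/Iba1/PDGFRα stain on spare sections should show PDGFRα in almost all of them.

If c is the Iba1+ share of NG2+/Ki67+ cells, your answer is the raw fold change × (1 − c_impact)/(1 − c_sham). Give both dividing populations per cubic millimeter for each region, so readers can see which cells responded.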